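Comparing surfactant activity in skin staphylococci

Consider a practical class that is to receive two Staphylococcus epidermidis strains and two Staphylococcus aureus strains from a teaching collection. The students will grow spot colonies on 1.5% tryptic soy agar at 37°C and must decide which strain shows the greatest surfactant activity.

Most people would spray mineral oil and choose the largest halo. Yet an S. aureus strain with a smaller 24-hour halo than S. epidermidis can yield the stronger extract from rinsed 18-hour colonies.

Measure both properties in three independent cultures. Read halos at 24 hours. On parallel, unsprayed plates, rinse 18-hour colonies with water, then vortex each in 500 µL of sterile water for 10 seconds. Compare 20 µL drops on Parafilm M after one minute against water and 1% SDS. Stronger extracts spread wider. Report each assay's leading strain under that assay's name.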